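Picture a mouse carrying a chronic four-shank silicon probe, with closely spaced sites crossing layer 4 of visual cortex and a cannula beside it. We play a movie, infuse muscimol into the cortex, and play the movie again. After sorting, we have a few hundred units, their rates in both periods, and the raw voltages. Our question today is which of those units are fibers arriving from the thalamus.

You might pick the ones whose rates held steady. But thalamic axons can lose about four fifths of their firing under cortical muscimol, so you could discard the very fibers you want. Ask instead who is still talking when the neighbors have gone quiet.

Divide each rate after the drug by the rate before, keeping only units with stable waveforms in nearly silent tissue. Think of a fifth remaining for axons and a fiftieth for local cells, with no validated dividing line.

Next, average up to 50,000 raw spikes per unit on every channel, including the small, untidy clusters. Correct any sampling offsets and clip the display near 5 µV. You want a brief spike followed by a second peak lasting over a millisecond and covering more than roughly 100 µm of shank.

Both signs together make a putative axon, while conflicting signs leave it unclassified. Confirm by putting tetrodotoxin into the visual thalamus, which should abolish the remaining spikes. Laboratories have had mixed results, so run that check with your own probe.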